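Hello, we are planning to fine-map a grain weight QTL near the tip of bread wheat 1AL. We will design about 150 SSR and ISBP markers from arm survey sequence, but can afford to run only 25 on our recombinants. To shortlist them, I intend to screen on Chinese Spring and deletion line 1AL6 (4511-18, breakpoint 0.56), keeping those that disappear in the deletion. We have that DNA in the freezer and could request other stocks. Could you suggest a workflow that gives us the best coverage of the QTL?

The most important change is to request 1AL1 and 1AL3 and shortlist with those. Despite its listed breakpoint, 1AL6 still amplifies some markers from the distal 0.61–1.00 bin defined by 1AL3. Your screen would throw those away, possibly including the ones closest to your QTL. The reason for their retention has not been settled.

1. Verify the seed you receive, since other lots can't be assumed to match. Choose about ten 1AL-specific markers with linkage positions, most of them spread through the distal bin. Run them on all three lines, with Chinese Spring, a stock lacking 1AL and a DNA quality control. Losses ought to nest in breakpoint order. Absence in 1AL3 with presence in 1AL6 shows that the listed order fails, though that alone doesn't say which stock is wrong.

2. Screen the new markers for arm specificity, keeping those present in Chinese Spring and absent without 1AL.

3. Bin them on 1AL1 (0.17) and 1AL3 (0.61). Amplification in both means centromere to 0.17, in 1AL3 only means 0.17–0.61, and in neither means 0.61–1.00. Budget on placing roughly a third, or about 50 of your 150, across all bins. You may need more designs to reach 25 useful distal markers.

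4. Compare the calls with linkage data or Brachypodium gene order. Agreement with synteny should be broad, with some overlap between bins and one distal-looking stretch that belongs in 0.17–0.61.

5. Don't use loss from 1AL6 to narrow the region further. Those markers haven't been shown to form one continuous block.

6. While waiting for seed, treat markers missing from 1AL6 as provisionally distal. Label those that amplify "1AL, bin unresolved" and keep them as candidates.

Finally, test the distal markers for polymorphism between your parents. Choose up to 25 from those absent in both 1AL1 and 1AL3, whatever they do in 1AL6, and order them by linkage in your population.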